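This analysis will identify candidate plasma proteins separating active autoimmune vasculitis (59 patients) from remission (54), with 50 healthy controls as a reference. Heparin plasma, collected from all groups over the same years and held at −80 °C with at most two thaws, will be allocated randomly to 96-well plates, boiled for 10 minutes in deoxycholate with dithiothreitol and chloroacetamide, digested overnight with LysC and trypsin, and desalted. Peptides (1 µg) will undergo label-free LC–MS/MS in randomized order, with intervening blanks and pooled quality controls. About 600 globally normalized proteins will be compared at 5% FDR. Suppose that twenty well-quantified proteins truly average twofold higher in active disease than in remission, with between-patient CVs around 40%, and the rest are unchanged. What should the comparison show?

My first question is what the lysis mixture does to itself. Dithiothreitol is a thiol, so it consumes chloroacetamide when the two are boiled together. Without an excess of chloroacetamide, cysteine alkylation will be incomplete. However, that would affect all groups alike, and most proteins have enough cysteine-free peptides for quantification. It could cost some coverage, but would hardly erase a twofold difference in a well-quantified protein. Deoxycholate can carry down hydrophobic peptides on acidification, and heparin can bind basic proteins, but these effects are also shared across groups, and boiling disrupts much of that binding.

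I also wonder about storage time, plate and run order. To mimic disease, they would have to track group membership, and to mask it, they would have to add scatter well beyond the 40% between patients. Collection over the same years, storage at −80 °C with few thaws, and randomized plates and injections make either unlikely.

Global normalization could push unchanged proteins downward if the twenty dominated the summed signal. With the usual median or ratio-based scaling, changing 20 of 600 should shift the rest by only a few percent at most.

A 40% CV corresponds to a log2 standard deviation of about 0.56. With 59 and 54 patients, the standard error is about 0.10, so a doubling lies nine to ten standard errors from zero, or roughly eight with realistic technical noise.

I therefore expect all or nearly all twenty proteins to pass 5% FDR, mostly at roughly 1.7- to 2.3-fold higher in active disease, with about one false positive. The plan should work as it stands.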